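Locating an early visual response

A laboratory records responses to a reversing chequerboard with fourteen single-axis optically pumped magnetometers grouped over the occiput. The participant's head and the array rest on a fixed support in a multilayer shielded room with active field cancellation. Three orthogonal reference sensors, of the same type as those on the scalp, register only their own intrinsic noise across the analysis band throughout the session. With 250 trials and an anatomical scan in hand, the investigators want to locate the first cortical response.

The telling detail is that the references are quiet. A fluctuating uniform field would reach them as well as the scalp sensors, so this room leaves no appreciable interference of that kind.

Matters differ in a small passive shield, where substantial interference can outlast reference regression. There, first-order homogeneous field correction should be included provisionally and judged by signal-to-noise ratio, since losing around half the amplitude may buy a larger fall in noise. Here it would still subtract the part of the visual response that looks uniform across the patch, with little to gain.

The conventional analysis is therefore appropriate. Filter the recording, remove bad channels and blink trials, and average the epochs. Estimate the noise covariance from the baseline, then calculate a minimum-norm solution with the unmodified lead field, at the full rank of the remaining channels. Express response quality as the absolute difference between peak and baseline means, divided by the baseline standard deviation. Accept a location only where the lead field norm shows adequate sensitivity, taking particular care near the array's margins.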